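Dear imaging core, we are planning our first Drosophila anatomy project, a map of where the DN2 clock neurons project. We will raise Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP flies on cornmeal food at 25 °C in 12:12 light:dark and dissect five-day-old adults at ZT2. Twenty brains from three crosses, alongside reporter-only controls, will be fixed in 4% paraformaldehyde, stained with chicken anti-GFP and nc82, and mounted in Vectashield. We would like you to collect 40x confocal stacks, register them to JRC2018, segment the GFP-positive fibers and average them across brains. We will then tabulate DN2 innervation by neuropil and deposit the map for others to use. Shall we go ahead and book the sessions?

Thank you for the detailed plan. The map will show every fiber that expresses GFP, so its value depends on whether those fibers all belong to DN2s, of which there are only about two per hemisphere. Adding cry-GAL80 suppresses GAL4 in cells where that transgene is sufficiently active, but DN2s are not the only CRY-negative clock neurons. Some LNds, DN1ps and DN3s also lack CRY, and a Clk promoter fragment may label cells outside the clock network. We would not assume that this combination is exclusive to DN2s.

Even a few additional cells would matter, because several clock groups send intermingled fibers through the dorsal protocerebrum. Reporter-only controls detect leaky GFP and staining background, but cannot reveal unwanted GAL4 expression, and nc82 shows neuropil without identifying cells. Averaging would reinforce any consistently labeled contaminating projection, which other users would then take to be DN2 anatomy.

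The remaining concerns are smaller. Clock neuron arbors can change over the day, but dissecting at ZT2 gives a defined snapshot. Your fixation, antibodies and 40x imaging are suitable for neuropil-level mapping, and nc82 registration should accommodate ordinary size differences from mounting in Vectashield. Membrane GFP labels both axons and dendrites, which is appropriate for a map of projections.

We would book a small pilot before the full series. Please co-stain a few brains for PER, which should be readily detectable at ZT2, so that we can image whole brains, identify every GFP-positive cell body and follow its fibers. If only DN2s are labeled, or their arbors are clearly separable, proceed with those fibers. If other arbors overlap, use sparse labeling such as MultiColor FlpOut and map only fibers traceable to identified DN2 cell bodies. We are unsure of this line's exact pattern, but fairly confident that the risk of misattribution justifies checking first.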